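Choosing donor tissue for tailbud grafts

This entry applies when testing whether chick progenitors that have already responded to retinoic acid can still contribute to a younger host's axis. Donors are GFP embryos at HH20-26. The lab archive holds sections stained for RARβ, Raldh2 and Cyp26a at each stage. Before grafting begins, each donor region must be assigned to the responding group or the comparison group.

1. Do not assign groups from the RARβ slides. This gene stays faint in late tailbuds during active signalling, so responding tissue would enter your comparison group. Strong trunk signal does not establish sensitivity in the tail.
2. Hybridise donor siblings with antisense Crabp2. This target, which has DR1/DR2 response elements where RARβ has DR5, shows the missing activity.
3. Test it in tailbud tissue. Give HH19-22 explants 24 hours with vehicle, RAR and RXR antagonists (5 µM), or disulfiram (1-10 µM), and develop them together. Require weaker staining after inhibition, since induction by added retinoic acid says little about normal expression.
4. Score mesoderm progenitors and the neural and notochord parts of the chordoneural hinge separately on sections, because their timing differs. Expect progenitors at HH19-22, neural hinge by HH24, and a few distal notochord cells by HH26.
5. Assign donors from your own validated map, because the expected pattern rests on small, qualitative samples. Record unstained regions as having no detected response, since Crabp2 may also miss some activity.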